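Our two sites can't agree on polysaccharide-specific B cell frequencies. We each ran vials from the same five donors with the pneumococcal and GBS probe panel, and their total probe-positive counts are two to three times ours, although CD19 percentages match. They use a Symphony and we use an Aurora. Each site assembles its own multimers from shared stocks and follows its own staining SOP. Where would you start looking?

I'd start with multimer assembly. Matching CD19 percentages argue against a general sample problem, and shared stocks can still give very different probes. Compare polysaccharide to streptavidin ratios, order of addition, final concentration, storage time and whether free biotin is added before pooling. Agree on one recipe, and spin out aggregates before use.

Next comes staining. Differences in time, temperature, cell density, washes and blocking all shift dim binding, particularly cell wall polysaccharide blocking for the pneumococcal probes. If the excess is mainly cells binding several GBS serotypes, compare staining with and without a 10 µg/mL anti-Siglec-9 preblock. These sialylated probes appear to bind some B cells through Siglecs, which dump, decoy and two-colour gates won't exclude.

Gating is third, since counting single-colour events or omitting a dump channel or streptavidin decoy can easily double a rare population. Count only cells with exactly their serotype's two colours, and report cross-reactive cells separately. The cytometers are least likely, although unmixing and spreading can affect dim events.

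Swap existing FCS files first, as it costs nothing, and have one person apply the same gating logic. If the gap persists, have each site stain two or three donors with both sites' multimers under both SOPs. See whether the counts follow the probe or the protocol, and split a stained, fixed sample between instruments if neither explains it. Aim for at least 100 positive events per tube.

Don't assume the lower count is right. Include competition with matching and mismatched unlabelled polysaccharide, and adopt the method giving the most serotype-specific, blockable binding with the least background. If differences remain, assemble probes centrally and include a shared reference donor in every run.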